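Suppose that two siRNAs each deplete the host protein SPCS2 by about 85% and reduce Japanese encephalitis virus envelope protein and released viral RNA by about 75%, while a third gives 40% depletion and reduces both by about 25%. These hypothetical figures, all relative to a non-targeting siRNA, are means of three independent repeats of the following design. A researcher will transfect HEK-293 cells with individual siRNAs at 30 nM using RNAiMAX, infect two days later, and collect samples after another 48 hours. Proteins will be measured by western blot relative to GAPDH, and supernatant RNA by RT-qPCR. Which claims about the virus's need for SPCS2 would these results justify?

If I imagine this conclusion proving wrong despite good controls, I first suspect something the non-targeting siRNA cannot reveal. It covers the lipid and the RNA load, but not sequence-specific toxicity, and fewer healthy cells would release less viral RNA. Yet envelope protein falls equally relative to GAPDH, which largely corrects for cell number. Sparse or sick cultures could still spread virus poorly, but two different sequences would need to cause similar, substantial harm, with the third causing less in step with its knockdown. That seems unlikely under these ordinary transfection conditions, although a viability measurement would show whether SPCS2 depletion itself burdens the cells.

Could I instead be seeing off-target silencing? That happens at 30 nM, but it requires much the same coincidence. Getting 75% inhibition twice at 85% depletion, and 25% at 40%, is far more simply explained by the shared target, especially as flaviviruses use signal peptidase to process their polyprotein.

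I would therefore conclude that SPCS2 is needed for efficient Japanese encephalitis virus propagation in HEK-293 cells, with strong depletion lowering envelope protein and released RNA about fourfold. I would not claim that it is indispensable, acts directly or controls a particular step, and a figure for infectious yield would need a titration.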